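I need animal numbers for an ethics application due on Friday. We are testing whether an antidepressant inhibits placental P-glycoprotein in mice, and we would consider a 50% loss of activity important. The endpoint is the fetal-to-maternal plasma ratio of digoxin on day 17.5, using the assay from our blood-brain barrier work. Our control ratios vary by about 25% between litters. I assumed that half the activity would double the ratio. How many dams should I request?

Change the probe before fixing the numbers, because the digoxin ratio will come nowhere near doubling. Mouse placental P-gp is sandwiched between two syncytia, and digoxin seems narrow enough to slip past it through their connecting gap junctions. Bulky, lipophilic paclitaxel responds much more strongly.

The expected fold change is F = R/[1 + a(R − 1)], where R is the steady-state knockout-to-wild-type ratio and a is the activity remaining. For planning, take R as about 1.4 for digoxin and 7.5 for paclitaxel. With a = 0.5, F is about 1.17 or 1.76.

For 80% power at two-sided 5% significance, dams per group are approximately 16 × (0.25/ln F)² + 1. That means over 40 with digoxin and about five with paclitaxel, assuming similar scatter. These R values rest on limited evidence, so request a pilot with knockouts to check both signal and variance.

Specify subcutaneous paclitaxel at about 3 µg/h for 48 hours, a verified plateau, and quantification down to 0.2 ng/mL. Allow enough plasma for equilibrium dialysis in every group, and make your endpoint the total ratio multiplied by the fetal-to-maternal ratio of unbound fractions.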